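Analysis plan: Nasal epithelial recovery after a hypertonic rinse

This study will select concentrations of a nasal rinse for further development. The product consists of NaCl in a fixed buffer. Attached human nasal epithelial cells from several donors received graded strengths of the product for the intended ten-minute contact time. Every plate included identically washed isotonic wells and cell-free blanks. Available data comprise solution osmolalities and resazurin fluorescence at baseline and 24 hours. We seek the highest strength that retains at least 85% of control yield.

The conventional analysis fits one curve to one solute series, and its weakness is that it cannot separate shrinkage injury from effects of the solute itself. That matters when the curve is used to set a volume limit for other solutions, as in cryoprotectant design. Sucrose, for example, can injure endothelial monolayers more than nominally matched NaCl. Evidence across laboratories is mixed, so anyone needing such a limit should check both solutes in their own cultures.

In this study, the solute tested is the solute in the product. Its total effect is the quantity of interest, and a sucrose curve could not change which rinse strength passes. We will therefore use the conventional analysis.

1. We will subtract the mean blank from all fluorescence readings on each plate. Wells will be excluded only for documented handling failures, and detachment following treatment will count as lost yield.

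2. We will divide each well's 24-hour signal by its baseline. Dividing this ratio by the mean ratio of that plate's isotonic wells will give the yield, Y.

3. We will average replicate wells within each donor and treat donors as the independent units.

4. For each donor, we will estimate the constants A, B and C in Y = A + (1 − A)/(1 + (ΔM/B)^C), where ΔM is measured osmolality minus the isotonic value. We will inspect residuals, and use observed yields if the curve is poorly determined.

5. At each tested strength, we will calculate the mean yield across donors and its 95% confidence interval.

6. We will select the highest strength for which the lower confidence bound is at least 0.85, provided all weaker strengths also pass. We will not extrapolate beyond the tested range.

7. We will confirm the selection in fresh cultures and report it as the tolerated strength of this rinse for a ten-minute exposure in vitro.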